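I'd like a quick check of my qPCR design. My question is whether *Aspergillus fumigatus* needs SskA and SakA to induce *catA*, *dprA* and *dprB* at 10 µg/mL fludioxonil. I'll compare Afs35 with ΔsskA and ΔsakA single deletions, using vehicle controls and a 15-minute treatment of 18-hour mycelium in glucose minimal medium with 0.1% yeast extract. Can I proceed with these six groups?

These transcripts rise when the drug's signal passes through SskA to the kinase SakA. A strong dose can mislead when the deleted gene is the upstream sensor, because ΔnikA still partly responds at 10 µg/mL. Your strains all retain NikA, and in that setting even the high-dose response needs SskA and SakA, so dilutions are unnecessary. Run the six groups in biological replicates, normalize to a stable reference gene, and compare each strain with its own vehicle and untreated wild type. If wild type induces the genes and the deletions don't, conclude that both proteins are required.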